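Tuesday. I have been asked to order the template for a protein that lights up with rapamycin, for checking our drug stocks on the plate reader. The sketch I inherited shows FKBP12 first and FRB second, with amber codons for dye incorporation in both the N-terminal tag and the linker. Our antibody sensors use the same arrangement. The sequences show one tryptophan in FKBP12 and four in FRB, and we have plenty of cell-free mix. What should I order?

My signal will come from tryptophans touching the dye less once rapamycin binds. That makes order matter, so I want FRB and its four tryptophans directly after the N-terminal dye, with FKBP12 last. The linker dye is tempting, given our antibodies, but it can shrink the response, possibly because the dyes keep quenching each other after binding. Spare mix would compensate for poor yield but would not fix that. I will order one amber tag, an eight-residue spacer, FRB, a fifteen-residue linker and FKBP12, then compare fluorescence with and without rapamycin.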